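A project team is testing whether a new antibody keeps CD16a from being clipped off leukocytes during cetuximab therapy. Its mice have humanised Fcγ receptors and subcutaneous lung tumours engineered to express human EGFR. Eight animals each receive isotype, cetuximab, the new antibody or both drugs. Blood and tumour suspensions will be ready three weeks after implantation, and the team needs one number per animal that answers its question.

Start with what produces the signal. A cell's receptor count changes by the amount made, minus the amount internalised, minus the amount shed. Cytometry sees only what remains.

Consequently, the effect of adding blocker equals receptor saved from cleavage plus any net change from the other processes. Reading it as blockade requires a real loss to prevent and little interference.

Blood monocytes can fail the first requirement, since cetuximab need not deplete their CD16a. Tumour NK cells and macrophages appear to fail the second, since their CD16a can decline even when the combination inhibits growth. Receptor engagement or TGF-β might outweigh the saving, though neither explanation is established.

That leaves blood NK cells, where cetuximab lowers CD16a and blockade prevents the decline. Identify them independently of CD16, stain with a non-competing clone, and compute P = 100 × CD16a⁺ NK cells / all NK cells. Using group means:

Loss = P(isotype) − P(cetuximab)

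Rescue = P(combination) − P(cetuximab)

Establish positive loss before testing for positive rescue. Because evidence beyond one model and time point is thin, estimate both in a pilot.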